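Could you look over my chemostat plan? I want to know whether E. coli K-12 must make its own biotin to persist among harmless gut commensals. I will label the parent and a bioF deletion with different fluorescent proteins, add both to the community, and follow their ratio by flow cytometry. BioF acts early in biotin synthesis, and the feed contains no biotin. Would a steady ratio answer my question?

No, because other members might release dethiobiotin, which your mutant could finish into biotin. Rescue by a supplied intermediate occurs for DAPG in GacA-deficient Pseudomonas protegens; whether your community allows it needs testing.

Make an in-frame deletion of bioB, the final step, in your parent, and follow all three strains in the community. Separately, give each pure culture non-inhibitory dethiobiotin, with solvent and uninoculated controls, and measure growth and biotin. If only the bioB mutant declines, and feeding rescues only the bioF mutant, suspect borrowed precursor. Include bioB before calling synthesis dispensable.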